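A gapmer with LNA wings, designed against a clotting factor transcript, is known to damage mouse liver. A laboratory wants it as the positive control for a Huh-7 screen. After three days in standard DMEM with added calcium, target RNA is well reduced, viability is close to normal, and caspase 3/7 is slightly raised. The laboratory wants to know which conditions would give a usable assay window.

Replace the glucose: dose for two to five days in glucose-free DMEM containing 10 mM galactose, 10% FBS and 9 mM added CaCl₂. This follows from how the signal arises. Survival requires ATP, and supply is the sum of glycolytic and mitochondrial production. With glucose, the first term can sustain hepatoma cells when the second falls, muting the response despite good uptake. Galactose shrinks the first term, so mitochondrial injury produces clearer death and caspase activation. Gapmer evidence is limited, so verify that untreated cells and cells given a tolerated gapmer stay healthy.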